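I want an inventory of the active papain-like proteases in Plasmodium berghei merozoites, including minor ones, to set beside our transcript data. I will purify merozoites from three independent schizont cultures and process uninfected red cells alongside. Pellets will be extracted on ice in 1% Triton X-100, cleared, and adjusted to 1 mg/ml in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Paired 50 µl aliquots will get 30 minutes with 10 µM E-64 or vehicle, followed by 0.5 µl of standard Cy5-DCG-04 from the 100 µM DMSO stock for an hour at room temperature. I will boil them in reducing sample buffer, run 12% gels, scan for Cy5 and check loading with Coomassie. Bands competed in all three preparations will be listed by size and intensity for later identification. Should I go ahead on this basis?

My controls guard well against listing a false band. Would they tell me if a true one were hidden? A weak protease running beside a strong, uncompeted protein would look much the same with or without E-64, so I need to keep background low from the start.

No calculation points to the remedy, which rests on limited experimental evidence. Cy5-DCG-04 is normally supplied as an ethyl ester, and that form can label extracts quite promiscuously. Mild base converts it to the acid, which tends to keep the protease signal with fewer unrelated bands.

I will change that step before proceeding. Starting from a stronger, 1 mM stock, I will incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, then promptly add 0.5 µl to each aliquot. The acetate will absorb the 0.1 mM base. Because individual enzymes may prefer either form, I will first run treated and untreated probe side by side with E-64 controls, then list bands competed in all three preparations.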